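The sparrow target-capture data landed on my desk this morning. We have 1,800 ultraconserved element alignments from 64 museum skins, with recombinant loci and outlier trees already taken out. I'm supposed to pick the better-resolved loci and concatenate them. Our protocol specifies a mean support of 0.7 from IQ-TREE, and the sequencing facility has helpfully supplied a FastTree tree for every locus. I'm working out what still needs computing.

I need new gene trees. FastTree reports much higher supports than IQ-TREE's SH-aLRT, so applying our 0.7 to the facility's files could leave the filter doing almost nothing. I'll run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` per locus, average the internal supports with zeros counted, divide by 100, and then apply 0.7. I can't assume how large the difference is for capture loci, though comparing the two sets of scores will tell me. Reusing the supplied trees would require a cutoff calibrated against IQ-TREE.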